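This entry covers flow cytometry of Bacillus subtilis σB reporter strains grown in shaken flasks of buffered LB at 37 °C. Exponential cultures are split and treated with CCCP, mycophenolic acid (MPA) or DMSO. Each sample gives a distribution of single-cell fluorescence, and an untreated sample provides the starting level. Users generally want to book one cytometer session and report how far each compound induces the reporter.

1. Book separate sampling windows, because one early harvest will miss most of the MPA response. In a mother machine, 40 µM CCCP reaches half-maximal signal in about 20 minutes and then fades, whereas 60 µg/ml MPA takes about 190 minutes and stays high. Bulk cultures also respond slowly to MPA.
2. Run a pilot, since those exact times may not transfer to flasks. Sample CCCP every 5–10 minutes initially, and MPA every 30 minutes for at least 10 hours.
3. Keep cultures dilute with warm medium containing the same treatment, because entry into stationary phase also activates σB.
4. Calculate (mean signal − baseline)/(maximum − baseline) at each time. Harvest MPA cultures where this stays above roughly 0.9, since earlier samples understate induction. Provisionally book 6–8 hours after dosing, which is only an extrapolation.
5. Harvest CCCP cultures at their measured peak, because waiting loses the signal.
6. Subtract baseline, and confirm that consecutive MPA samples agree. Include DMSO and ΔrsbP controls to show that the rise reflects energy-stress signalling.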